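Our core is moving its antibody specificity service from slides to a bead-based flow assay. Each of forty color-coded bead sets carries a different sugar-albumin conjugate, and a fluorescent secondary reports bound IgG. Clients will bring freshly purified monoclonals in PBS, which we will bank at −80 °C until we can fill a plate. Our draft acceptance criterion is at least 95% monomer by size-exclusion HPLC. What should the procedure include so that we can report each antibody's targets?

Make stabilization part of sample intake. Freezing bare IgG can create new binding, probably through partial unfolding or aggregation. Because the change is in the antibody, you should expect the risk on beads too, where it could look like a clean preference for two or three sugars. A damaged sample may still pass your monomer criterion.

Record the concentration and retain an unfrozen portion. Then add a quarter of the sample's volume of 1 M trehalose to reach 0.2 M, and correct for the dilution. Alternatively, use 1% BSA if no HPLC or labeling will follow. Bank aliquots for one use each.

Base acceptance on the beads themselves. Split a protein-specific IgG, keep half fresh and repeatedly freeze and thaw the rest in PBS. Flag the bead sets whose signal rises, and inspect them for every client sample. Withhold assignments resting solely on flagged sets until fresh material confirms them.

The supporting evidence comes from one slide platform, so also run a stabilized, frozen portion of that control to verify protection in your format.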